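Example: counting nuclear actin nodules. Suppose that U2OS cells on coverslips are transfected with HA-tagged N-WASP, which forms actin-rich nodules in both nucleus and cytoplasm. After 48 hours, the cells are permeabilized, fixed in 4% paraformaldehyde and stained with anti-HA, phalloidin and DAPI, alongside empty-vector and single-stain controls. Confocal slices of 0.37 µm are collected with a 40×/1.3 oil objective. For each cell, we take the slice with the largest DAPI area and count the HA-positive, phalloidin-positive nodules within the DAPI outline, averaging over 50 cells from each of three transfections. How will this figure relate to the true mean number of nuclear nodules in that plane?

A confocal microscope rejects most out-of-focus light, and with this objective each slice represents a layer roughly 0.6 to 1 µm thick. A U2OS nucleus is several micrometres deep, so the slice with the largest DAPI area passes through its interior and largely excludes the cytoplasm above and below.

Could cytoplasmic nodules in folds of the nuclear envelope still be counted? To shift the mean appreciably, such folds would have to reach this plane and hold a sizeable share of the nodules in many cells. U2OS nuclei are mostly smooth ovals, with invaginations occupying little of the central section, and an indentation wide enough to hold a nodule usually appears as a notch outside the DAPI outline. An occasional misassigned nodule will make little difference across 150 cells.

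The figure should therefore be close to the true mean number of nuclear nodules in that plane. We report it as nodules per central nuclear section, with the variation among the three transfection means.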